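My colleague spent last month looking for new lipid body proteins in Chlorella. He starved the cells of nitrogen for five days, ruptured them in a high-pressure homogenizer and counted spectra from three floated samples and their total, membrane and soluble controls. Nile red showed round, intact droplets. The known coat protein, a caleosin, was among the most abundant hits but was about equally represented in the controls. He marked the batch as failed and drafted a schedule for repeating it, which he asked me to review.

I would keep this batch. Intact droplets and abundant caleosin are the checks that matter here. After violent disruption, a true coat protein can take up much the same share of every fraction. Contamination of the float and shedding into the controls are plausible causes, though unverified. He should also resist lowering an enrichment cutoff to match caleosin, since that would discriminate very little.

He should instead list proteins with at least two peptides and detection in all three floats, divide counts by length, normalize to each sample's summed quotients, and average. Everything in the highest tenth qualifies on abundance alone. Exclusive detection, more than tenfold enrichment over any control, more than fivefold induction or lipid-related homology also earns consideration.

After obvious contaminants are removed, abundance should determine most constructs. Enrichment against all controls can separate close neighbors, but a few abundant proteins that behave like caleosin belong in the set. Induction should not rescue a scarce candidate, nor should a missing hydrophobic segment sink a plentiful one.

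The ranking is provisional, so each fusion needs comparison with Nile red. Probably only a minority will overlap.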